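Dear colleague,

Plaque assays count surviving Toxoplasma parasites by the holes they make in a sheet of host cells. Under the drug atovaquone, a repair mutant survives but grows too slowly to make holes within the customary week. It is scored as dead unless given about twelve days.

Likewise, tobacco relatives engineered to make the plastic PHB can seem unproductive when their leaves are picked at the time that suits fluorescent reporters, probably because polymer builds up slowly. In both cases, a calendar made for something quick hides a real but tardy response. Now to your project.

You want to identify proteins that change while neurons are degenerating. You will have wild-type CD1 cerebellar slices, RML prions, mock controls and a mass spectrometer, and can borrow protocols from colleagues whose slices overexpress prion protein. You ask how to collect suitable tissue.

Their protocols will bring a six-week endpoint with them, which is your equivalent of the customary plaque week or the reporter's peak. Even if you doubled it, you would profile tissue with no measurable degeneration and could miss the proteins you want. The leaves also get a second delivery of genes, but what your slices need is time.

Take your calendar from infected CD1 mice, which these cultures roughly follow. Although prion load stops climbing near day 77, neurons and synapses are detectably lost only from day 140. Healthy cultures can reach day 168, so collect mainly on days 140 and 168, with mocks of equal age, and prepare a backup batch. Before committing samples to the spectrometer, stain companion slices to confirm that Rbfox3 and Syn1 have fallen.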